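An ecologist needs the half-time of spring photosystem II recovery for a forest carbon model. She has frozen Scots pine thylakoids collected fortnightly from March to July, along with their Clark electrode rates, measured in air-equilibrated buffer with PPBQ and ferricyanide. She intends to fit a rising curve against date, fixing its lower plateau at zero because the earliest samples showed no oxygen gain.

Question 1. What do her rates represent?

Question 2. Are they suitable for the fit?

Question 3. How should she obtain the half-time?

**Answer 1.** Each rate arises from two opposing processes in the lit chamber. PSII releases oxygen while another reaction, apparently around photosystem I, consumes it. Her acceptors do not stop this consumption, and dark readings do not capture it.

**Answer 2.** They are unsuitable. Uptake is strongest in cold-acclimated material and can conceal all the March production. Her curve would combine PSII recovery with fading uptake, exaggerating the amplitude and possibly shifting the midpoint.

**Answer 3.** She should reassay every date identically. She bubbles the buffer and acceptors with nitrogen to zero oxygen, adds thylakoids in darkness, and bubbles on until zero returns. She then stops the gas, seals without bubbles and promptly illuminates for 60 seconds. She fits the early, drift-corrected net rates per unit chlorophyll against date, leaving the lower plateau free. The half-time runs from the start of recovery until the curve is midway between its plateaus. Because evidence for purging is limited, she should check whether matched aliquots read lower in air at several dates.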